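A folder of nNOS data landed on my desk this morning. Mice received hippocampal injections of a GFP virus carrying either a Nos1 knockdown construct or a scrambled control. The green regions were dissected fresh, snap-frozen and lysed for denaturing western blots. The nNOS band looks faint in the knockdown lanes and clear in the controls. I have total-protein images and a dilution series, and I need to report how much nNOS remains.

Dismissing the faint bands as hidden nNOS would throw away a usable measurement and cost more mice. The thought occurs to me because weak nNOS antibody signal in virally labeled hippocampus can mislead. In sections fixed with 4% paraformaldehyde, epitopes are probably masked and expressing cells can look negative. For a cell count, I would want brief fixation at 1%.

These samples went straight from dissection to freezer to lysis buffer. They never met a fixative, so fixation cannot have concealed anything, and ordinary densitometry is the right analysis.

I'll use the dilution series to confirm that the bands fall within the linear range, subtract local background, and divide each nNOS band by its lane's total-protein signal. For each mouse, the percentage remaining is 100 × its normalized signal / the mean normalized control signal on the same blot. I'll plot the individual animals and report the group difference with its uncertainty. A reduction can be read in the normal way, as less nNOS protein in the dissected region.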